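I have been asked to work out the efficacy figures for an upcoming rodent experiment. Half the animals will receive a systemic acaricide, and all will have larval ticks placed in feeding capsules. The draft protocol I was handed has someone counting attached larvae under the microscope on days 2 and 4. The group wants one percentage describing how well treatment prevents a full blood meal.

My first thought is to subtract day 4 from day 2 and call the difference fed. But the microscope misses many feeders. On treated animals, dead larvae also stay attached while newly visible ones offset departures. I could calculate 100% protection while ticks were feeding and leaving, and no caveat would rescue that number.

So I need to catch what leaves. I will apply equal numbers of larvae and cage each animal separately on wire over water. I will search the moats twice daily from infestation through day 4, longer if feeding continues, and tally flat and replete larvae separately.

Efficacy is then 100 × (C − T) / C, where C and T are mean replete larvae per control and treated host. After holding those larvae for about eight weeks, I will repeat the calculation with molted nymphs.

One underdosed animal could supply every survivor, so I need counts and plasma drug levels host by host. I should also confirm that every control yields replete larvae, and compare how many applied larvae each group accounts for.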